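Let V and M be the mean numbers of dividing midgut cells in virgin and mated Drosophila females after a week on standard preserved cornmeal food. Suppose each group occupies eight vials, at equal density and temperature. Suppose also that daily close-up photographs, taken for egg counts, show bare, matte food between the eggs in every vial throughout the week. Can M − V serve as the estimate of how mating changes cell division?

Start from what contributes to each mean. Write b for the resting count and m for the change caused by mating. Let x and y be any extra divisions associated with a coating on the food in virgin and mated vials respectively. Apart from sampling error,

V = b + x

M = b + m + y

M − V = m − (x − y).

Simple subtraction therefore understates m whenever x exceeds y. The reason to consider that case is that virgin females' vials repeatedly develop a mucous film on one facility's preserved cornmeal, malt and syrup food. Such a film plausibly makes x positive, although that link remains an inference.

Now apply the photographs. They cover both groups on every day, and the food is always bare. Whether film would drive divisions or merely accompany something that does, there is no film here, so x and y drop out and M − V = m.

Keep the food as it is. Average the counts within each vial, and report M − V with a confidence interval based on eight vials per group.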